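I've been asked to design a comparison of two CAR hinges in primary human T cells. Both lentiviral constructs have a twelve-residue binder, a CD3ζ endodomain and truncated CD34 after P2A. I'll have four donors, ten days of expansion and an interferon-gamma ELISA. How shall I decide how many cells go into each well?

I could readily count cells that express the vector, but my conclusion concerns something further down the line. An intermediate readout scores every later failure as a success. It reminds me of nanogel preparations that give correctly sized particles while hot, then dissolve on cooling because the chains were never effectively crosslinked.

CD34 would be my size measurement. It says that the message is read, without saying that receptor persists. If one CAR failed to accumulate, I'd plate too few armed cells and write off its hinge.

And a P2A marker really can look fine with the CAR all but gone, even when a nearly identical construct behaves. With no known cause, I can't predict which of mine might suffer. Twelve residues give me little to stain, so a CD3ζ western has to precede any normalization.

On day five I'll measure CD34 and lyse five million cells per construct, plus donor-matched untransduced cells. I'll probe the cytoplasmic region, with GAPDH in another species and channel. Then I'll divide the CAR band by GAPDH and by the marked fraction. If the constructs agree, I'll plate by CD34 count. If one is faint, I'll sequence it and try it marker-free.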